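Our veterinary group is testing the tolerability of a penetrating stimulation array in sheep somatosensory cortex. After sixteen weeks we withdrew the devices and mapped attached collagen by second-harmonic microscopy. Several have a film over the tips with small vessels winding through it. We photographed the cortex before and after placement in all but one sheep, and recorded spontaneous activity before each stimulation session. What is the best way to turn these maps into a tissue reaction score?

Your maps show whatever fibrillar collagen left the brain with the device. That can include reactive tissue, but also healthy pia stripped off during withdrawal, so scoring the whole film could blame the implant for normal anatomy.

For each photographed sheep, locate the array's footprint on the cortex as it looked before placement. Outline the film's vessels from the tip side and superimpose their mirror image on that footprint. Corresponding bends and junctions point to pre-existing pia. The technique is not well established, so verify in your animals that sliding or turning the outline spoils the agreement.

Now consult spontaneous activity at contacts under the matched film. Big spikes near week sixteen support an intracortical position, with the membrane shifting on withdrawal. Without good recordings, failed penetration remains possible.

Leave pial tissue out of the reaction score, assess any additional growth separately, and see whether uncertain contacts change your conclusion. For the unphotographed sheep, or any film lacking vessels, report adherent collagen-rich tissue whose origin and position in life are undetermined.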